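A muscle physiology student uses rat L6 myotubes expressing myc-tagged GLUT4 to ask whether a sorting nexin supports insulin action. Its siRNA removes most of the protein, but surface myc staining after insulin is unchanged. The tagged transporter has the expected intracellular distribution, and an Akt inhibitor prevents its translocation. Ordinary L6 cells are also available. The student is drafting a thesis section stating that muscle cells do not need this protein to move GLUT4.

Retest the knockdown in ordinary L6 myotubes before making that claim.

**Why is the myc result insufficient?**
Correct distribution and drug sensitivity do not show that a reporter detects gene depletion. Tagged GLUT4 can stay almost unchanged when native GLUT4 is affected. The direct evidence comes from one adipocyte construct, so the student must check whether this applies in muscle.

**How should native GLUT4 be measured here?**
Use plasma membrane fractionation, supported by glucose uptake, and blot total GLUT4 too. Surface antibodies that work in adipocytes can fail in myotubes. Confirm that GLUT4 siRNA reduces the measured band.

**What would justify using the myc line for further genes?**
Silence about ten trafficking regulators equally in both lines, and measure surface GLUT4 and endogenous transferrin receptor at zero, submaximal and maximal insulin. Express each result as knockdown divided by non-targeting control. Regress myc-line values on parental values, requiring a slope near one and scatter explained by replicate noise. Flat GLUT4 with matching transferrin receptor responses implicates the reporter, whereas two flat slopes suggest transfection trouble or noise.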